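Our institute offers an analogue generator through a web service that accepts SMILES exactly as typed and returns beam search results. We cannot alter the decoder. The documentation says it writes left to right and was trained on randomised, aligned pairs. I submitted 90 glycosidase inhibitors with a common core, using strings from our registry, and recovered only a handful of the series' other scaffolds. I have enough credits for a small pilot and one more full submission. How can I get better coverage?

Most people would submit several random spellings of each inhibitor, spreading the starting atom across the molecule. However, a model trained this way appears to preserve the opening and edit the remainder. Every spelling that begins in an outer ring risks spending credits on keeping that ring and changing your core.

Put the core first instead. Shuffle atoms with RDKit's RenumberAtoms, write with canonical=False, and check the core's substructure match against _smilesAtomOutputOrder. Submit one string per inhibitor that starts in the core and completes it soonest. Choosing the root alone does not ensure this.

Reordering needs no decoder access and can help beam search too, though probably less than it helps sampling. You will have to forgo the smaller benefit of forcing the output's opening tokens.

Support for this is limited, and its advantage over random roots is unmeasured, so pilot registry, randomly rooted and core-first strings at equal budgets. Look for higher core retention and a higher mean fraction of known Bemis–Murcko scaffolds recovered, excluding each input's own.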